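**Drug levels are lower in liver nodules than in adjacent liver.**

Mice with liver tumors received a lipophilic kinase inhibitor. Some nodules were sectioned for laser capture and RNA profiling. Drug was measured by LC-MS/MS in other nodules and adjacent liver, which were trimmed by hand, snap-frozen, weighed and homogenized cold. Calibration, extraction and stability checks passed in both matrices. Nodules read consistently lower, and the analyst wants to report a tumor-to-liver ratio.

**Possible cause.** A false regional difference can arise when drug is quantified in microdissected sections. Tissues may lose unequal amounts during sectioning and warm dissection, or release the drug unequally afterward, without disturbing standards added at extraction. Such measurements need to be compared with homogenates from the same animals.

**Diagnosis.** Trace the material that actually reached the mass spectrometer. Here, the laser-captured material went to RNA profiling, and the drug values already come from conventional homogenates. They never passed through the steps in question, so there is no microdissection loss to estimate and no reason to scale them.

**Action.** Proceed with the ordinary paired analysis. Divide the nodule concentration by the liver concentration within each mouse. Average the logarithms of those ratios, calculate a confidence interval, and transform back to obtain the geometric mean ratio. Keep different sampling times separate, and count each mouse as one replicate.

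**Reporting.** State that total drug concentration was lower in nodules than in adjacent liver at the times sampled, and describe how the tissue was prepared.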